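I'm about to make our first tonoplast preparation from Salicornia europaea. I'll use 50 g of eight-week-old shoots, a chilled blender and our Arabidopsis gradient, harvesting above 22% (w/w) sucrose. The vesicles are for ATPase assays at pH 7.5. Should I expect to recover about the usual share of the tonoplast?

That forecast rests on a threshold fitted to different material, and so will lean toward that material's behaviour. Similarly, assuming that plasticized poly(lactic acid) forms the same crystals as the pure polymer gives the wrong reference melting heat and inflates its crystallinity. Your reference is Arabidopsis membrane density. If your vesicles are heavier, recovery will fall short and the shoots will seem poor in ATPase.

I suspect that it will, because tonoplast isn't universally light. In the related S. bigelovii it bands at an estimated 26–31% sucrose, although that doesn't establish your species' value. To find out, spin microsomes on continuous 20–45% sucrose at 100,000 × g for about 14 hours at 4°C. Measure density and bafilomycin-sensitive ATPase in twelve fractions, then choose one step just lighter and one just denser than the activity peak.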